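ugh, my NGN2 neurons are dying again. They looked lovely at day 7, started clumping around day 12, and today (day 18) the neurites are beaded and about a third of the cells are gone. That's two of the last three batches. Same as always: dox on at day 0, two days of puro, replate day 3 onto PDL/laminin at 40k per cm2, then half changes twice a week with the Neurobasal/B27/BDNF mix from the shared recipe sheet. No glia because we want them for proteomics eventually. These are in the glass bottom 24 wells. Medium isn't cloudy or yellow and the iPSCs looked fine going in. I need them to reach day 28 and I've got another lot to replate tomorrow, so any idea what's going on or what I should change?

That's rotten, but it sounds fixable. Clumping before beading usually means they're losing their grip, which is common on glass without glia as PDL/laminin deteriorates.

For tomorrow, coat today with 0.1% PEI in borate buffer for an hour, rinse four times with water, dry, and leave in 10 to 20 µg/ml laminin overnight. If you have no PEI, use 100 µg/ml polyornithine. Then add 1 to 2 µg/ml laminin to every feed, pipetting warm medium slowly down the wall. Try some wells at 75k per cm², since they support each other better when denser.

My next suspect is the medium, especially as it varies by batch. Use fresh B27 and BDNF, add 10 ng/ml NT-3, and check whether the bad runs shared a lot. Fill the outer wells with water to limit evaporation, and make sure the shared recipe has no glutamate, which turns toxic as they mature. If the clumps keep growing or have flat cells around them, suspect dividing survivors and give 1 to 2 µM AraC for 48 hours around day 5.

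Put a few wells on plastic with your old coating, too. If those outlast the same coating on glass, it's adhesion, whereas death everywhere points to the medium. Plastic is fine for proteomics anyway, and astrocytes on removable inserts are your fallback for support without mixing cells.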